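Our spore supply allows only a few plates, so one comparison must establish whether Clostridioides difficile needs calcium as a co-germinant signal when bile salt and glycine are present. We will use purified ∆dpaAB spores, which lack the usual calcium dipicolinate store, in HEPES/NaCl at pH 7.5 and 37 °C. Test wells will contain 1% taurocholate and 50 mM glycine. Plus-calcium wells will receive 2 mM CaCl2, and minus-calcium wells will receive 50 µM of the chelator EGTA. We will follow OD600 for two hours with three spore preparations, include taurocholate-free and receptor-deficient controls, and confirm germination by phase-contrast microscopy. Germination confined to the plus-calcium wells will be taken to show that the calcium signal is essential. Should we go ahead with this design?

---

Using ∆dpaAB spores sensibly stops early germinators from releasing calcium to their neighbours. It also weakens your readout, because dipicolinate release accounts for much of the usual fall in OD600, and these spores start out less refractile. A flat trace could therefore hide germination, but your microscopy and non-germinating controls should cover that.

Taurocholate binds calcium and could, in principle, lower its availability or add turbidity. However, 1% is about 19 mM of a bile salt whose calcium salt is quite soluble, and binding is weak, so plenty of the 2 mM should stay free. EGTA releases protons when it binds metal, but at most about 0.1 mM, which HEPES will absorb.

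The more serious issue is what else EGTA removes. At pH 7.5 it binds calcium with a dissociation constant of tens of nanomolar, and it binds zinc and manganese more tightly still. With 50 µM against perhaps a few micromolar of contamination, free calcium falls to nanomolar levels. It is also small enough to enter the spore's outer layers, where it could strip bound metals that support the germination proteins or cortex breakdown. Your plus-calcium wells escape this treatment entirely. Spores that need no calcium signal, but do need a trace of bound metal, would therefore give exactly the result you intend to call proof. The taurocholate-free and receptor-deficient controls would stay dormant either way. I am confident of this ambiguity, though less sure that such inhibition will actually occur.

I would change the design before spending the spores. Make the deciding comparison 2 mM calcium against no added calcium, with no EGTA in either, and prepare both from the same low-calcium reagents. Germination without the addition would show that supplied calcium is unnecessary, leaving open only a role for traces. Germination confined to the calcium wells would support a co-germinant requirement under these conditions, without the chelator as a rival explanation.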